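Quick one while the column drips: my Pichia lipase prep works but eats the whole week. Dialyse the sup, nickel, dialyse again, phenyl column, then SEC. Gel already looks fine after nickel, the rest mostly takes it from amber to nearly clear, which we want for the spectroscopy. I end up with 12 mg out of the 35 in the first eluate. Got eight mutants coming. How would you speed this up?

I'd cut both dialyses and try removing the colour on the nickel column, about two days per batch at most.

- Bring the sup to pH 7.5, add 300 mM NaCl, spin out the precipitate and filter. Load directly onto a strip-resistant resin such as Ni Sepharose excel.
- Wash with 20 column volumes of buffer with 10 mM imidazole, 20 with 1% LDAO, then 30 without detergent, and elute. Pichia pigment clings to protein through high salt, but this zwitterionic detergent can release it. Don't substitute Triton X-100.
- Replace SEC with a desalting column, unless a mutant aggregates.

LDAO works for nanobodies, but lipases can retain detergent or lose activity, so try a little wild type first.

If it fails, add ammonium sulfate to the eluate to your usual phenyl loading concentration, spin and load. That assumes phenyl is what removes the colour, so check today's pools for total protein and A400/A280, choosing another wavelength if you have a chromophore there. If SEC does the work, go straight from nickel to SEC. If phenyl is where your protein disappears, which is likely with a lipase, try desalting onto a 1 mL Q column at pH 7.5 with a gradient to 0.5 M NaCl, though bound pigment may follow it.

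If you induce in BMMY, also try a flask of buffered minimal methanol medium. Yeast extract and peptone contribute plenty of colour, though expression may drop without them.

Compare wild type's spectrum and specific activity with your old prep, then run the mutants four at a time on separate gravity columns to avoid carrying activity over.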